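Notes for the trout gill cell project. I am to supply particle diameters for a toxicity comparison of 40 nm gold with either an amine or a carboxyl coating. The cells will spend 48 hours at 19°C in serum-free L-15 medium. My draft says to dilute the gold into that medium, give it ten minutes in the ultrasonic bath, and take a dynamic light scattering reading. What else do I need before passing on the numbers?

I need to know what the bath itself does. A cup-horn sonicator clumps Magsphere's roughly 50 nm aminated polystyrene in RPMI 1640 with 5% fetal bovine serum, yet leaves the carboxylated version mostly single. I can't assume that carries over to gold in a bath, but if it does, my preparation could create an apparent coating effect. Skipping the bath blindly could leave old clumps intact.

For each coating, I'll divide one fresh suspension, vortex half and sonicate half. I'll read both immediately, along with gold-free medium treated each way. I want one main peak near 40 nm and a polydispersity index, meaning size spread, no higher than about 0.2.

The bath stays if it improves the dispersion. If it worsens a good one, or both halves pass, I'll vortex. Two poor halves send me back to the stock, medium and concentration.

I'll confirm single particles by electron microscopy and report any drift after 48 hours at 19°C. Each coating will get the mildest handling that works for it.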